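In at least one split-GAL4 line in adult Drosophila, stochastic multicolor labeling shows arbors that cover only part of a layer of the fan-shaped body. One putative cell type covers about two-thirds of its layer's width. Reportedly, many other arbors in that line stop short by varying amounts, while the same cell types are not shortened in other lines. It is natural to take bright, repeated examples as a cell's normal shape, but examples from one line share any distortion that line introduces. Trusting them risks defining a false cell type or modeling partial innervation where the real cell spans the layer.

Driver toxicity is a possible but unproven cause. The arbors could instead be intact and incompletely filled by the reporter. Either would make the line unreliable for measuring extent. An unfamiliar cell could also be naturally partial, so the aim is to confirm its shape independently.

1. By default, treat a partial arbor known from only one line as provisional. Call the cell type putative, and report the line and the number of examples.

2. Check the line, using existing images where possible. If it also labels known layer-spanning types, measure single-cell arbor width relative to layer width for those types in your line and an unrelated one, using the same reporter and several brains each. If they fall short in yours, treat your target's extent as a possible underestimate. If they span the layer, a line-wide problem is unlikely, but your target still needs confirming. If your line labels no such types, go to step 3.

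3. To confirm the shape, first try another driver that labels an identifiable example of your cell, preferably with the same reporter and neither of your line's hemidrivers. If none exists, try an electron microscopy reconstruction, although a single specimen says little about natural variation.

The concern comes from fan-shaped body arbors in one line, and it does not apply to every partial arbor. Columnar neurons normally cover only part of a layer. At least one family of neurons linking the asymmetrical body to the fan-shaped body varies widely in layer coverage, with its various forms reportedly recurring across lines. With other drivers, reporters, brain regions or species, allow for shortening and make the same comparison. Commit to partial innervation when an independent source reproduces it. Until then, model both partial and full coverage, and rely only on conclusions that hold under both.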